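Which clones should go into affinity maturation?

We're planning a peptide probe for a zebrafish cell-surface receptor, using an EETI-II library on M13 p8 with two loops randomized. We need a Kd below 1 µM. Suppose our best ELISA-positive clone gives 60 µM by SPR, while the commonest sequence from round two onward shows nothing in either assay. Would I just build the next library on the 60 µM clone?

Test the common clone before you decide. In cystine-knot selections on p8, an early, dominant clone can bind too weakly for ELISA or SPR and still yield submicromolar descendants, so requiring a positive screen may cost you a useful parent. That is known from just one case, on another target, but it is reason to check yours.

Pan equal inputs of that clone and unmodified scaffold phage once, with and without receptor, and titer without amplifying. If its recovery depends on receptor and exceeds the scaffold's, keep it. Otherwise, set it aside.

If it passes, mature it alongside the 60 µM clone. Substitute NNK at each non-cysteine position individually, select, and compare residue frequencies before and after. Guided by those changes, fully randomize the untouched loops in separate p8 libraries, and softly randomize the original loops in another. After panning, move about ten top clones to p3 and keep those with ELISA signals above twice the BSA background. Diversify and pan these again, then choose between the lineages by SPR on folded synthetic peptides.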